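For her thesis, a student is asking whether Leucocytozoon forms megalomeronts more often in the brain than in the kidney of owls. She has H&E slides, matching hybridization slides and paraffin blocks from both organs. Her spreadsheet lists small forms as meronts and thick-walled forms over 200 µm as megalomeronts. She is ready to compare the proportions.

What could distort her comparison? Meronts packed into a vessel can resemble one megalomeront, inflating that count while lowering the meront count.

What should she do first? She should immunostain adjacent sections for smooth muscle actin and examine each intact wall for a cellular lining, enclosed erythrocytes and branching. These signs remain unvalidated, so she should confirm agreement across levels.

How should she recount? Structures with both actin labeling and vascular anatomy become intravascular meront clusters. Only single enlarged host cells with a central body, their giant nucleus, count as megalomeronts. The remainder stay unstaged.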